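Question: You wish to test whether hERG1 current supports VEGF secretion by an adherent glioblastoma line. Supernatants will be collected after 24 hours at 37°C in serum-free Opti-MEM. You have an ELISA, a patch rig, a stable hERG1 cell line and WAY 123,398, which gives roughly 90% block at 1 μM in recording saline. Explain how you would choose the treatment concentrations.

Model answer: The only potency figure available comes from conditions other than those of the experiment. A compound can be bound, degraded or depleted in a new environment, so equal nominal doses need not produce equal inhibition.

Here the figure comes from saline, but the cells will secrete into Opti-MEM, where 1 μM of this blocker loses much of its effect within minutes despite the absence of serum. The mechanism is uncertain. Copying the saline dose would leave substantial current and understate its contribution to secretion.

I would therefore choose doses from the block produced by drug incubated in the assay medium. I would prepare 1, 5, 10, 20 and 40 μM in fresh saline, in medium incubated for 15 minutes, and in medium incubated with cells for 24 hours. Using the stable line, I would record tails at −120 mV after 10 seconds at 0 mV, with drug-free medium as a control. Percentage block is 100 × (1 − current with drug / current without drug).

The secretion series must reach a concentration that blocks strongly after 24 hours, since only there would a null be informative. Because high doses may also inhibit EAG channels, I would give the top dose to a line expressing those but lacking hERG1, whose secretion should be unchanged.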